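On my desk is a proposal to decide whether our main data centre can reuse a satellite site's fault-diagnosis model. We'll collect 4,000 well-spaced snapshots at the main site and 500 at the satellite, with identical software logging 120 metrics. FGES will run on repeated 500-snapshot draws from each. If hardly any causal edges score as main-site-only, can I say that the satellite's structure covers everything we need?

Anyone would first ask whether the metrics mean the same at both sites, but identical logging software takes care of that.

I'm more bothered that reassurance would come from an empty list, produced with only part of the available evidence in each fit. The less data a search sees, the more real dependencies it omits, so capping the bigger sample pushes the answer towards "nothing extra here".

Our cap falls entirely on the main site, whose extra edges are the ones I need to see. I could approve a model that lacks real routes by which faults spread. The cap does stop some weak shared edges from posing as differences, but that is usually the smaller gain.

I won't sign off on that basis. I'll bootstrap the main site at 4,000 and the satellite at 500, rank by main minus satellite frequency, and use simulations at those sizes to choose a cutoff and see what we'd still miss. Only when looking for satellite edges that don't hold at the main site will I subsample the main site to 500, without replacement, and rank by satellite bootstrap frequency minus that subsampled frequency.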